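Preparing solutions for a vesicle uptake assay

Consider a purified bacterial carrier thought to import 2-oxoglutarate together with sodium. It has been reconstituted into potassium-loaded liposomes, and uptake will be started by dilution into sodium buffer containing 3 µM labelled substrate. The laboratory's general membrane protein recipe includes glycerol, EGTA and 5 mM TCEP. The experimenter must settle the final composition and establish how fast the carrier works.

An uptake rate depends on everything in the tube that can occupy the substrate site. Dicarboxylate sites appear to recognise a suitably spaced pair of carboxylates while allowing extra bulk to face the solvent. TCEP has three, and at 5 mM it can leave an active carrier indistinguishable from the blank.

For simple competition, the fraction of activity remaining is (Km + S)/(Km(1 + I/Ki) + S), where S is substrate concentration, I is additive concentration and Ki is its inhibition constant. If S equals Km, a hypothetical Ki of 0.5 mM leaves one sixth of the activity at 5 mM additive.

1. Mark all ingredients with multiple acidic groups, purification carryover included. Some, such as EGTA, may prove innocent.
2. Use reductant only when needed, preferring β-mercaptoethanol or TCEP at 0.5 mM or below.
3. Vary each marked ingredient, with additive-free and protein-free controls at the same final pH, sodium and potassium. Select a concentration that does not alter the initial rate. This is the decisive test.
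4. Check for redox effects with an equal concentration of an unrelated reductant and, where possible, an active cysteine-free carrier.
5. Seek thermal stabilisation with about 10 mM neutralised additive, beside a known substrate. Use roughly 50 mM sodium, as extremes of salt can mask shifts. Shifts may require 100 times Km and do not measure affinity.
6. Record dye blanks, since TCEP increases CPM background. Using 8 µg protein per 50 µl can restore a legible curve.
7. Melt a folded binding-site mutant. Loss of most of the shift implicates that site.

Support for these concentrations is limited to one transporter, so each new protein needs its own titration. How TCEP binds is unresolved, and inhibition can rise more steeply than the equation allows. Exclude acidification by its hydrochloride salt and test rescue by excess substrate before assigning a competitive mechanism.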